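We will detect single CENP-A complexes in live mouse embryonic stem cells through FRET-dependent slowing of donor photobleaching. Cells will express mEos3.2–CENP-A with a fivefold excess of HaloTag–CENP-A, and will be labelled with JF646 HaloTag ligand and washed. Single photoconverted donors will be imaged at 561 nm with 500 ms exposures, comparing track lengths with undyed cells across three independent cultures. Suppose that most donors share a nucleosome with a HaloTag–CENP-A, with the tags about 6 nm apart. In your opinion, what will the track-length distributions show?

I expect the JF646-labelled cells to show a shift towards longer tracks, with a clear tail of long-lived donors. As a rough estimate, paired donors should last between one and a half and two times as long as those in undyed cells.

The emission of photoconverted mEos3.2 overlaps the absorption of JF646 well enough to give a Förster radius of roughly 5.5 to 6 nm. At a separation of 6 nm, about 40 to 50% of excitations should therefore pass to the acceptor. The donor spends correspondingly less time in the excited state from which bleaching begins, so it is dimmer per frame but survives for more frames. A 500 ms exposure should still collect enough photons from an almost stationary molecule.

CENP-A suits this measurement because it stays in centromeric nucleosomes far longer than a fluorescent protein survives imaging. Tracks will end mainly through bleaching or blinking, so slower bleaching can show up directly in their length. The undyed cells carry the same constructs and provide the appropriate baseline.

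The two distributions will overlap, since bleaching is random and some donors will have no partner, or one whose dye is missing or bleached. The labelled population should thus resemble a mixture of ordinary and protected donors. Survival curves compared across the three cultures should reveal the difference, and the longest tracks will be the ones most likely to come from paired CENP-A molecules.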